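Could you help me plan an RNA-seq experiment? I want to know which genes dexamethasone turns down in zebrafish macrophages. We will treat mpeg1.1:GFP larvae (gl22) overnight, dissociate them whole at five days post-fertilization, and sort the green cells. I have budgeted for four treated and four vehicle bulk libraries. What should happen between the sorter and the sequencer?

Most people would sort straight into lysis buffer and call the result macrophage RNA. However, this sort also collects cells with neutrophil, metaphocyte, dendritic-like, NK-like and skin/collagen markers. If dexamethasone changes their proportions, genes will look regulated even when no cell has altered its expression. Their share isn't established, so measure purity before making libraries.

1. Put treated and vehicle sorts on slides. Run HCR in situ hybridization for *mfap4* in one color and pooled *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* in another. Confirm the probes in intact larvae, and include a no-probe slide.
2. Count cells carrying only *mfap4*. Both groups must reach a target chosen beforehand, such as 95%.
3. If either misses, first try crossing in a red *mfap4* reporter and collecting live, double-positive singlets. This isn't proven to raise purity or retain every macrophage subset, so recount and look for macrophages in the GFP-only fraction.

Sequence passing sorts, holding the gates constant and watching those markers in the reads. If nothing passes, move to single-cell RNA-seq.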